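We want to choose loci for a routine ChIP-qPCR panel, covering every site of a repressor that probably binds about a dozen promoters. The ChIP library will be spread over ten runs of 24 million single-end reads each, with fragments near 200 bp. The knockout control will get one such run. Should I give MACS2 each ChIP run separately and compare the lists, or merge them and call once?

Keeping the reads together would leave one side of your comparison ten times larger than the other, with software making up the difference. An adjustment of that kind needn't give the answer that equally sized datasets would, so it has to be checked.

Here the adjustment is MACS2 shrinking your ChIP signal to the knockout's depth. For a factor with few sites, this can leave about half the peaks found by actually using fewer reads. The reason is unknown, and the evidence is limited to one factor and an early version. Your panel could omit real promoters, and you would never assay them.

So take the first route, since internal scaling is no substitute for smaller samples. Better still, merge the runs and draw five random tenths before removing duplicates, using `samtools view -b -s 1.1` and changing the seed before the decimal point. Call each against the knockout at q = 0.05. Call the merged file too, but set its list aside if it is shorter.

To see whether the panel is complete, recall the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the fragment length from strand cross-correlation. Run irreproducible discovery rate analysis on every pair, and order primers for peaks that consistently pass 0.01, once that list agrees with the default subset calls.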